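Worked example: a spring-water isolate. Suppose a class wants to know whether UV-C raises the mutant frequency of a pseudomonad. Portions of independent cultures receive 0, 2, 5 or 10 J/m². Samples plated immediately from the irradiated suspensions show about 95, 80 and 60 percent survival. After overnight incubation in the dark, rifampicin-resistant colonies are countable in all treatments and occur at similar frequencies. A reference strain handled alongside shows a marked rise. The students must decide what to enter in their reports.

The straightforward reading is correct: induction was not detected. A flat result deserves suspicion when it comes solely from a severe exposure, such as 100 J/m² given to a sensitive strain. New mutants may then perish with the rest of the population, and regrowth disguises the damage. In this exercise the exposures were mild and most cells lived, so that explanation does not apply. The gradual fall in survival and the reference response also show that the light reached the cells.

Complete the calculation in the normal way. Correct colony counts for dilution and plated volume, and divide resistant cells by viable cells for each culture. Take the median for each treatment and express it relative to the zero-dose median. Compare treated and untreated frequencies by a rank-based test, allowing for the three comparisons.

If the ratios lie near one and the tests show no increase, enter "UV-induced mutagenesis not detected at 2 to 10 J/m²", followed by the survival values. This describes behaviour under those conditions. Which polymerases the organism carries is a separate, genetic question.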